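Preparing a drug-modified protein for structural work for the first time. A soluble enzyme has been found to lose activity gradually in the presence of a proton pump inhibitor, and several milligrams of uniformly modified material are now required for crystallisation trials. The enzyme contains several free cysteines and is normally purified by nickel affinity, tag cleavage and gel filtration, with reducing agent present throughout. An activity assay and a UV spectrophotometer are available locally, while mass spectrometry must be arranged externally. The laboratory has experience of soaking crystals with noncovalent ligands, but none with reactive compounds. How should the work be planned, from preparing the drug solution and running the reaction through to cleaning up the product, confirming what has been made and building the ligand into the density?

Label in solution without reductant, which would quench the drug and strip disulfide adducts.

- Run the final gel filtration without reductant, and prepare fresh 50 mM drug in DMSO, protected from light.
- Pilot 20 µM enzyme with 1, 2, 5 and 10 equivalents at pH 6 to 6.5, following activity against vehicle. Keep pH consistent: acid activation favours disulfides, while neutral pH can give DTT-resistant adducts, probably thioethers at benzimidazole C2.
- Scale up the mildest condition giving full inactivation, then gel filter at pH 7.5 and set trays promptly.
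- Check DTT rescue and send unreduced and reduced samples, including untreated protein, for intact mass, seeking two-ring and benzimidazole-only adducts. Use Bradford, since the drug distorts A280. If labelling is mixed, map the sites and mutate dispensable cysteines, or soak crystals.
- Collect low-dose data, since disulfides break in the beam. Build what mass and density support. For a disulfide, use the rearranged, dehydrated drug, with an AceDRG link restraining the sulfurs near 2.03 Å. For a thioether, link cysteine sulfur to C2 near 1.75 Å.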